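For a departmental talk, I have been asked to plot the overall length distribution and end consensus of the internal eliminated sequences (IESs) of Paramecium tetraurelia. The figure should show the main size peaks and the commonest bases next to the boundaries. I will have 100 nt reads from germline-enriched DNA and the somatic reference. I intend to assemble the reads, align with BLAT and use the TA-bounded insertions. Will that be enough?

This procedure leaves out something like 5% of IESs, including closely spaced pairs, nested elements and forms with alternative boundaries. That matters when someone needs every site, or wants to say that a particular exon has no IES. For those purposes I would look for uncalled sites in the reads and trace where they were lost.

My figure, though, is about the main features of the whole population. With tens of thousands of elements recovered, a shortfall of a few percent will leave the major size peaks and the dominant end bases in place. The ordinary comparison is adequate, and the work goes as follows.

First, I'll trim adapters and poor bases, assemble the reads and check that the contigs cover most of the somatic reference.

Second, I'll align the contigs with BLAT and extract insertions whose flanks map unambiguously, so that I don't confuse paralogous regions.

Third, I'll keep insertions that have TA at both boundaries and whose removal, leaving one TA, gives the somatic sequence. Duplicate calls from overlapping contigs will be collapsed so that each element counts once.

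Fourth, I'll measure lengths with one of the two TAs included, and state that convention on the axis. I'll plot the short elements in one-base bins, because wide bins would blur the peaks. The ordinary size range should start at about 26 bp.

Fifth, I'll take both ends of each element, orient them to read inward from the TA, and draw a sequence logo against a suitably AT-rich background. The TA itself is required by my filter, so the informative positions are the ones after it.

The caption will say that the figure describes TA-bounded IESs recovered by assembly comparison. I'll run the analysis as planned, with no rescue step.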